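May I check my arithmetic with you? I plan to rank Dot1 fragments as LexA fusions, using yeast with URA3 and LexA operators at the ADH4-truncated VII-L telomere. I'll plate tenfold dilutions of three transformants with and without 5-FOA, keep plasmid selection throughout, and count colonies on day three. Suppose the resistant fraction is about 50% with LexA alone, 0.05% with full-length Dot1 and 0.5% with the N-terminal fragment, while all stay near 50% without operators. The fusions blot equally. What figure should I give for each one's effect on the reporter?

Your plates measure the fraction of cells that keep URA3 low enough, for long enough, to form a colony on 5-FOA. If tethering did nothing, the fusions would stay near 50%, just as they do without operators, so it is worth asking what else could pull that number down.

One possibility is that overexpressed Dot1 loosens silencing everywhere, or makes cells more sensitive to 5-FOA through general sickness or altered nucleotide metabolism. That would have to cost you 99% or more of the colonies, and it would do so whether or not operators were present. Your operator-free strains show no such loss. LexA alone controls for simply occupying the sites, continued selection prevents plasmid-free escapers from growing, and the equal blots argue against abundance explaining the ranking.

The truncated VII-L end also lacks the usual subtelomeric elements, and natural telomeres can differ in their chromatin and strength of silencing. The size of the effect might well differ at those ends. However, you are ranking fusions at one reporter, with the same telomere in every comparison, so this does not alter your figures. It would matter only if you extended them to native telomeres.

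Relative to LexA alone, report a 1,000-fold reduction in the 5-FOA-resistant fraction for full-length Dot1 (50/0.05) and a 100-fold reduction for the N-terminal fragment (50/0.5). Both are strong, tethering-dependent derepressors of this reporter, with full-length Dot1 leaving tenfold fewer resistant cells. Keep the label as fold reduction in 5-FOA resistance, because survival is a threshold response and these numbers are not fold increases in URA3 expression.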